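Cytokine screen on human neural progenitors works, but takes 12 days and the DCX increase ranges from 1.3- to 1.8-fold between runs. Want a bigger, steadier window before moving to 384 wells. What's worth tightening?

I'd tighten the starting cells first, since passage and density usually move baseline differentiation most. Make one large, low-passage bank, start every run from a fresh vial with the same recovery time, and seed at a fixed density. Check your old runs too: if the fold change shrinks whenever control DCX is high, baseline drift is your problem. If controls are steady, suspect the cytokines, and use single-use aliquots in 0.1% BSA. Either way, hold B27 and matrix lots constant and wash out FGF2 consistently.

Then run one optimisation with three densities, say 15,000, 30,000 and 60,000 cells/cm², fixed on days 5, 7, 9 and 12. Controls often catch up through spontaneous differentiation, so an earlier endpoint may also give a bigger window. If baseline stays high, drop any BDNF or cAMP, or try retaining 1 to 2 ng/ml FGF2. If the window stays small and you use Neurobasal, compare it with KnockOut DMEM/F-12, both with 2% B27. The base can limit a differentiation response, though it may not for your cells and cytokines.

Score the percentage of DCX-positive cells alongside total nuclei, so selective death doesn't pass as neurogenesis. Neurite length from the same images may separate better.

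Include 10 µM DAPT as a positive control and look for a Z′ around 0.4 or better across three runs. If your cytokine effect remains near 1.5-fold, that may be its biological size, and you can still screen with three or four replicates. In 384 wells, fill the outer two rows and columns with PBS to limit evaporation.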